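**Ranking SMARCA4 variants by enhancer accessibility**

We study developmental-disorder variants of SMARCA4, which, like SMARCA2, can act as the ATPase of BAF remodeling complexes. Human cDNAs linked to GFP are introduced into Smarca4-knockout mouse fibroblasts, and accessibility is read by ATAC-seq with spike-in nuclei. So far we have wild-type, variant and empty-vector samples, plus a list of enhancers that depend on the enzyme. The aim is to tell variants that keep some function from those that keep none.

The most important choice is to define 0% with an ATPase-dead rescue. Without SMARCA4, SMARCA2 may occupy spare complexes and keep some enhancers open. Any SMARCA4 that assembles could displace it, so subtracting empty vector risks removing a background that the variant cells no longer have. A variant whose real activity merely equals that background would be called inactive.

1. Build a dead construct, such as the ATP-site substitution K785R, checking isoform numbering. It must lose catalysis while keeping its partners in order to reproduce the variants' background.
2. Run dead, wild-type, variant, empty-vector and control-guide arms together in bulk cells. A baseline from another batch would bring its own offset.
3. Sort on GFP for matched, near-endogenous expression, and harvest all arms together, because dose and timing both affect accessibility.
4. Verify every construct, including the dead one, by western blot and BAF co-immunoprecipitation. Blot SMARCA2 throughout, since the calculation assumes similar levels across rescued arms.
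5. Total the spike-in-normalized signal over the fixed enhancer list to get S. Confirm that wild type resembles the control-guide arm, so that 100% represents normal function.
6. For each independent replicate, compute **100 × (S_variant − S_dead)/(S_WT − S_dead)**. This measures what the variant adds beyond simply occupying the complex.
7. Give empty vector its own score to reveal the gap between baselines. A positive value is compatible with a successful knockout.
8. Flag variants that are unstable or fail to assemble, and compare them with empty vector. Undisplaced SMARCA2 could make them look partly active.

This precaution is borrowed from EZH2 and EZH1, where the evidence is limited and correlational. The size of any gap in our fibroblasts must come from step 7, and if there is none, either zero is acceptable. Expect the choice to matter more for percentages than for broadly calling a variant defective.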